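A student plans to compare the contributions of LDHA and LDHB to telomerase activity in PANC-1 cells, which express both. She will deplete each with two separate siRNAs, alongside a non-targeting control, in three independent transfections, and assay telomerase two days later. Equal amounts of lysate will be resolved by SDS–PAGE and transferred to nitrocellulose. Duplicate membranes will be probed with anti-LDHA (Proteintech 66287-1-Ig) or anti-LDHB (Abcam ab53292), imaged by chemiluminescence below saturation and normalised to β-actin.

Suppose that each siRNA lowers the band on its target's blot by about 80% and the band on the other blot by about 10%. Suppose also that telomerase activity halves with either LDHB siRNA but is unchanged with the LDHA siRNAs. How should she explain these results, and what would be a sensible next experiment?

She should conclude that LDHB supports telomerase activity in PANC-1 cells, whereas a comparable loss of LDHA has no detectable effect over two days. A sensible next experiment is to rescue the knockdown with siRNA-resistant LDHB, comparing the wild-type enzyme with a catalytically inactive version.

LDHA and LDHB are similar enough to make one wonder whether the antibodies tell them apart, but her own blots answer this. If an antibody drew much of its signal from both proteins, either knockdown would lower its band substantially. Instead, each band falls by 80% with the matching siRNAs and by only 10% with the others, which is within ordinary blot variation. Any cross-reaction is too small to change which protein she identifies as depleted.

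Two separate LDHB siRNAs give the same halving, making an off-target explanation unlikely. The LDHA knockdowns also show that the effect does not follow from depleting just any LDH subunit, although the remaining 20% of LDHA could be enough for a role of its own.

For the rescue, she should express each construct at about the endogenous level, include an empty vector, and assay telomerase at the same two-day point. Recovery with wild-type LDHB alone would point to its catalytic activity, perhaps through lactate metabolism or the NAD+/NADH balance. Recovery with both would point to a non-catalytic role, such as binding a telomerase component or regulator.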